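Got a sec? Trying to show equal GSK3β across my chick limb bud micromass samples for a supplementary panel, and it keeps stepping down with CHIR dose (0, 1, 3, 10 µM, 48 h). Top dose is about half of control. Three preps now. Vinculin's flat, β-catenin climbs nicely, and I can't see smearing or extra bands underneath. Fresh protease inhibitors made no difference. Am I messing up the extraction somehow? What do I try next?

Your extraction is probably fine. CHIR can lower total GSK3β protein as well as inhibit it, and a dose-dependent drop in three preps, with flat vinculin, rising β-catenin and no breakdown products, fits that well. The mechanism isn't settled, and the size depends on the cells and timing. Also, 48 h of CHIR suppresses chondrogenesis, so you may be comparing different cell populations.

I'd stop trying to make the bands equal and report the drop, quantified against vinculin or total protein. Let vinculin show equal loading, and your β-catenin rise show that CHIR worked. Adding AXIN2 qPCR would confirm pathway activation. If you still want a panel with matched levels, try 2 to 6 h, before differentiation diverges, though they may not match even then.

Two less likely explanations are that GSK3β has moved into the pellet you discard, or that your total antibody is sensitive to phosphorylation, since CHIR lowers Tyr216 autophosphorylation.

If you need to rule those out, test both with one 0 versus 10 µM experiment. Lyse parallel micromasses directly in 2% SDS buffer, heat at 95 °C for 5 minutes, sonicate, and run them beside your usual extracts and their pellets. Probe with your current antibody and one against a different epitope conserved in chick. If SDS restores the band, switch to that lysis. If only one antibody shows the drop, suspect its epitope. Include a half-loaded control lane to check that half really reads as half.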